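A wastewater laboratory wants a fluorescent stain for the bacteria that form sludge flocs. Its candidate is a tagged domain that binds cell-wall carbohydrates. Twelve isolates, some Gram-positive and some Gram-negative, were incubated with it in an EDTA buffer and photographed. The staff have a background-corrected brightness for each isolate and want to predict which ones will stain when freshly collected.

Write untreated brightness as U = S + aD, where S comes from surface ligands, D from deeper ones, and a is the accessible fraction. EDTA can raise access to b, but by disrupting lipopolysaccharide and S-layers it leaves only a fraction r of surface binding. Treated brightness is roughly T = rS + bD.

If r and D are near zero, T vanishes however large S is. Hence T cannot predict U. Split every isolate, including presumed negatives, and stain with and without EDTA. Count an isolate as a binder whenever its intact, untreated cells clearly outshine the tag-only control.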